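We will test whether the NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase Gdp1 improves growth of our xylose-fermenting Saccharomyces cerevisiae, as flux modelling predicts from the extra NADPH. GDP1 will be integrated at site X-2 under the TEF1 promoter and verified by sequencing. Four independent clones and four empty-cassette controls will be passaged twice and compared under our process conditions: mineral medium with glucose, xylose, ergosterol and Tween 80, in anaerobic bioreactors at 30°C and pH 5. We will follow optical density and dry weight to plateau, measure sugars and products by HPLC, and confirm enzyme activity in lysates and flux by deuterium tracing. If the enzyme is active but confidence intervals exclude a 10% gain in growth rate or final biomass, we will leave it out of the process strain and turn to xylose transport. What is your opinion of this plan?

Because a negative result would end this line of work, the question is whether a useful effect of Gdp1 could be present and go unseen. Optical density responds to cell size and shape as well as biomass, but dry weight provides an independent measure. Growth on glucose could also overshadow a benefit confined to xylose. However, you are following the cultures to plateau and measuring both sugars, so the later phase will be visible, as will shifts in xylitol, glycerol and ethanol.

An inactive construct would give a misleading negative, but sequencing and the lysate assay cover that, and the TEF1 promoter should remain active on both sugars. Other enzymes in a crude lysate can reduce NADP+, yet the native glyceraldehyde-3-phosphate dehydrogenases strongly prefer NAD+, and the empty-cassette strains show the background without Gdp1.

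Activity in a lysate does not prove net NADPH production in cells, where Gdp1 competes with the native enzymes and the oxidative pentose phosphate pathway may slow in compensation. Deuterium tracing addresses this. Exchange with water and isotope effects complicate absolute fluxes, but comparison with matched controls remains informative. More importantly, your decision does not depend on an exact flux. Whether the enzyme carries little flux or supplies NADPH that the cells do not need, this construct would have failed to improve growth.

Ergosterol and Tween 80 reduce the need for lipid synthesis and thus some NADPH demand, but anaerobic growth requires them and they belong to your process. Testing without them would answer a less relevant question. Integration effects and clonal oddities are covered by the empty cassettes and independent clones, while two passages leave little opportunity for adaptation to erase a difference.

I would go ahead as planned. I am fairly confident that the risk of missing a worthwhile growth benefit is low. If the enzyme is active and the intervals exclude a 10% gain, leaving it out of this process strain and turning to xylose transport is justified.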